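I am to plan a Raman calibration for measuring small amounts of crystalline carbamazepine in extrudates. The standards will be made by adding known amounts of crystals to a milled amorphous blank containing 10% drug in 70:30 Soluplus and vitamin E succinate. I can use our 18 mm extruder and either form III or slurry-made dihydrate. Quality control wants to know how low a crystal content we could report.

Everything rests on my blank. Any crystals already in it would make every standard richer than its label, especially at the low end.

I would ordinarily premix form III and run hot, but that form leaves traces even when kneaded into melt at 140 °C. Just swapping dihydrate into the premix is a poor bet, since extrusion experience says it then does no better. What does work is kneading the dihydrate into previously melted carrier, which makes it amorphous near 60 °C.

So I will melt the excipients at 140 °C first and dose the dihydrate separately, at 10% dry weight, just upstream of a 90° kneading element. I want 200 rpm, 6 g/min overall and 60 °C from port to die. I must confirm that the drive can supply about seven times its hot-running torque.

Diffraction could pass a flawed blank, so I will screen under polarized light, and check water and degradation as well. I will spike only freshly checked, crystal-free material and derive the reporting limit from those standards.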